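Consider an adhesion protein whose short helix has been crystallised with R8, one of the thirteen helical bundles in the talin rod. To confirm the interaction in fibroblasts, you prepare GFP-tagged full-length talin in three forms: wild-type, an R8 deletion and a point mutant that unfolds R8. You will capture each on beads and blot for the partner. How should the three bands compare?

Both mutants may recover more partner than wild-type. Below saturation, recovery roughly follows the sum, over all sites, of accessible fraction divided by dissociation constant. Talin folds shut through contacts near R8, so damaging R8 can remove one site while uncovering several. Treat wild-type as a potentially masked baseline.

Compare at least three experiments, normalised to captured talin. If binding rises, test other bundles as short fragments and check that mutating the partner's helix abolishes the gain. Evidence for opening is thin, so test an independent activating mutation with and without the deletion.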